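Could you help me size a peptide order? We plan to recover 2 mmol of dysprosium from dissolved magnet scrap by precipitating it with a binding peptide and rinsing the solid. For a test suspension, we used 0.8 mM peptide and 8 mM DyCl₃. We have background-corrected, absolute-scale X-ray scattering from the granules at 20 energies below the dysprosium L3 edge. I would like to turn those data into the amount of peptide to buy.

Most people would fit a homogeneous peptide–dysprosium sphere and divide the target by its metal ratio. That could leave you with a tenth of the peptide you need. Salt accumulated in the granules remains after background correction and gets counted as capacity, although rinsing can remove it.

1. Decompose the energy series into nonresonant, cross and resonant curves.
2. Describe lognormal spheres containing water, peptide·Dyₓ and a separate DyCl₃ phase. Calculate each solute's number density as φdN_A/M from its own volume fraction, density and formula mass.
3. Set total dysprosium to T = x·n_complex + n_salt, and include both solutes in the electron contrast C against water. Fit the three curves simultaneously as C², CT and T² times a shared sphere term.
4. Refit at fixed values of x within realistic density and fraction limits, since scattering alone allows a range.
5. Budget 2/x mmol of peptide from the low end of that range, plus an allowance for peptide that stays dissolved.

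This model has had little testing. Before ordering, assay rinsed solid by ICP-OES and ultraviolet absorbance, and use that ratio if x is loosely determined.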